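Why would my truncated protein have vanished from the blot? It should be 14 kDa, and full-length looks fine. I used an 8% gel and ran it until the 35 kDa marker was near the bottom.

It almost certainly ran off the bottom. On an 8% gel, a 14 kDa protein travels with the dye front, well ahead of the 35 kDa marker.

- Rerun on a 15% or 4 to 20% gel, stopping with the dye front still on it and the 10 kDa marker visible.
- Use 0.2 µm PVDF and 20% methanol without SDS, wet transferring at 100 V for 30 to 45 minutes. A second membrane behind the first will catch anything that passes through.
- Check that the truncation retains your antibody's epitope.

If it's still missing, suspect poor expression or degradation. Confirm the construct's reading frame, then blot cells lysed directly in hot sample buffer. A larger tag such as GFP often rescues an unstable fragment.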